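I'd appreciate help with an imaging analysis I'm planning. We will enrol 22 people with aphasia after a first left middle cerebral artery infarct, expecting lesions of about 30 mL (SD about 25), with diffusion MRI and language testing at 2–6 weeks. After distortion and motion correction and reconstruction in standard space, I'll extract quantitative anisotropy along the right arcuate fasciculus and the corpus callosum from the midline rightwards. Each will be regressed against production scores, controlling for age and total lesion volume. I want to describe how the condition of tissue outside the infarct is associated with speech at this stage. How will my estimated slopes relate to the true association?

The first thing to consider is whether the infarcts could reach your callosal measurements, since direct damage would lower both anisotropy and speech scores. The callosum is supplied mainly by the anterior and posterior cerebral arteries, so middle cerebral artery infarcts generally spare it. You are also sampling only from the midline rightwards, which lesions of this territory and size are very unlikely to reach. The right arcuate is further away still. Callosal fibres from infarcted cortex may be starting to degenerate by 2–6 weeks, but that is part of the condition of tissue outside the infarct, which is what you want to describe.

With 22 people and three predictors, you have 18 residual degrees of freedom. A modest partial correlation would carry a 95% interval of roughly ±0.4, and ordinary measurement noise in anisotropy will flatten the slopes a little.

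Your slopes should therefore be reasonable, approximately unbiased estimates of the true association at a given age and lesion volume, with wide confidence intervals that you should report alongside them.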